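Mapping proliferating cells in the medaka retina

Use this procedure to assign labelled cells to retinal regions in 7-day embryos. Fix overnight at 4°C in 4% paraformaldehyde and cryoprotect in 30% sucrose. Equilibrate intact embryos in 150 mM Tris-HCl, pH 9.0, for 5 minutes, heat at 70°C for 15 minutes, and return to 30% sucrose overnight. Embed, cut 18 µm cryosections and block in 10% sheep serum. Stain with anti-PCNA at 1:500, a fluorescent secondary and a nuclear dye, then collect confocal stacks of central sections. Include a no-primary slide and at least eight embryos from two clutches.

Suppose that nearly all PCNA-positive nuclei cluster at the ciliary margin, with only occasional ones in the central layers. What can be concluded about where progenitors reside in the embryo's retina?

Let's start with whether the treatment reaches the whole eye, because retrieval confined to the edge could mimic a marginal zone. The eye is roughly 300 µm across. Heat crosses that distance in about a second, and a small buffer molecule takes a few minutes even allowing for slower diffusion in tissue. We allow 5 minutes of equilibration and 15 of heating, with buffer in large excess. Antibodies are applied after sectioning, so they have only 18 µm to travel, and central and marginal cells are equally exposed. The occasional central positives also suggest that we can detect PCNA there.

Next, could hot alkaline buffer distort the map? We have already crosslinked the tissue overnight, and 70°C for 15 minutes is gentle retrieval. Tris also drops by roughly 0.025 pH units per degree, so a buffer adjusted at room temperature is near pH 8 when hot. To mistake central cells for marginal ones, we would need to move them roughly 50–100 µm through fixed tissue. Modest shrinkage or swelling moves cells together with their landmarks, and tearing on that scale would be obvious with the nuclear dye.

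Finally, we should compare the marker's lifetime with the biology. PCNA can linger for hours or longer after the last division, which may widen the labelled zone slightly. That cannot create a strong marginal cluster from evenly distributed proliferation. Quiescent cells, however, may have little PCNA.

We can conclude that, at 7 days, proliferating retinal progenitors reside predominantly in the ciliary marginal zone, while the central retina is largely out of the cell cycle. The procedure supports that reading as it stands. The occasional central nuclei could be late progenitors or cycling glia, but PCNA alone cannot identify them or exclude dormant progenitors there.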